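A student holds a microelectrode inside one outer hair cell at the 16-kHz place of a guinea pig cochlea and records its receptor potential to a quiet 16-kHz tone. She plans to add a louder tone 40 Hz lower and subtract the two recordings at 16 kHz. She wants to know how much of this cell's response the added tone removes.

**When does a nearby second tone leave only a small difference?**

It does so when the electrode sums many cells, as at the round window. The tone suppresses the traveling-wave peak, where phase rotates rapidly and neighboring currents largely cancel.

**Does that apply here?**

No. Her intracellular signal is dominated by one cell, so there is no summing across places to cancel it.

**How should she proceed?**

She should keep her tones and subtract the two-tone complex amplitude from the single-tone amplitude. The nearby tone acts right where her cell sits.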